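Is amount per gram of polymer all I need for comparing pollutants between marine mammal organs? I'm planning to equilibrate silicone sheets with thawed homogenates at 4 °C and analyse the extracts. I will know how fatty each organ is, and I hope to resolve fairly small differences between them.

No. Absorbed lipid carries pollutants and inflates that figure. Fat content predicts the uptake poorly, as sheets gain about half as much weight in brain as in the leaner kidney.

Weigh each sheet clean and dry, then again after exposure, wiping, rinsing and drying. Using triplicates and blanks, check that gains exceed weighing noise and match extractable lipid. Dividing your figure by (1 + Kf) may remove the bias, where K is the lipid/silicone partition coefficient and f the fractional gain. Start with each sheet's own f.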